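How long does "specific" stay true? I've been reading about a worm promoter, rab-3, used to confine gene silencing to neurons. Its transgenes can become active in the gut as adults age, so a lifespan effect credited to neurons might be intestinal. A label vetted in one state can take in other cells in another.

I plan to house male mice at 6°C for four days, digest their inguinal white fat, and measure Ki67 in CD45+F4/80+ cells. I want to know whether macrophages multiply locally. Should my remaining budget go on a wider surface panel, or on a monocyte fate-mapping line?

I'm letting one label define a cell type in a changing tissue, where newcomers could carry it and have their behaviour misassigned. F4/80 is my promoter, cold is my ageing, and dendritic cells could be my gut, inflating apparent macrophage division.

In cold brown fat, expanding monocyte-derived dendritic cells carry F4/80, and transcripts suggest that dendritic cells do most of the cycling. For white fat that's only a suspicion, but fate mapping can't test it, since monocytes make both types.

So I'll buy the panel. I'll exclude eosinophils and monocytes, define macrophages by CD64 and MerTK together, and find CD11c+MHCII+ dendritic cells among the rest. I'll claim macrophage division only if two-hour EdU labelling rises with dendritic cells excluded.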